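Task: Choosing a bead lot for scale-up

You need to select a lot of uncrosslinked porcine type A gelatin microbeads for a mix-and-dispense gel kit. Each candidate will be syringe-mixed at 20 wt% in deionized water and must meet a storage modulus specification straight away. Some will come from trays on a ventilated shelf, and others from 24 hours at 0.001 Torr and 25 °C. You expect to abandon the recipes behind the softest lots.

Risk: The ranking can penalize a good recipe for its drying history. High vacuum slows the wetting of these beads severalfold without any heating. They hydrate late and so read soft just after mixing, although they can still gel.

Fix for existing lots: Rest 400 mg of beads in 1.6 mL of deionized water for 60 minutes at room temperature before mixing. Do this for every candidate, since soaked beads reach comparable stiffness whichever way they were dried. Expel the air, give each sample 100 cycles at one per second, and measure promptly. Match bead size too, because coarser lots can be much softer.

Fix for production: A kit used immediately has no time for soaking. Spread the washed beads thinly and leave them ventilated at atmospheric pressure for 24 hours, at 25 °C and about 25% relative humidity. Package them without a final pump-down, and measure residual solvent separately if it matters.

Decision: Shortlist recipes on the soaked readings, then scale up the one whose air-dried beads best meet the specification without soaking.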